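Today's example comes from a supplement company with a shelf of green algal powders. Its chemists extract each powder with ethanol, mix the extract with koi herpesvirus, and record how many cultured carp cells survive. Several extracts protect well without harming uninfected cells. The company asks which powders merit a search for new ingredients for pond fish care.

Green algae, like leaves, commonly yield pheophorbide A. Mere traces can disable enveloped viruses, even in the dark, so the apparent winner may offer nothing else. Ask how well each extract should protect from that pigment alone. Quantify it chromatographically, build a dose curve with pure pigment under identical assay conditions, and subtract predicted from observed protection at doses where the prediction is below saturation. Pursue strong extracts whose surplus exceeds the uncertainty. The effect has not held in every laboratory, so let your own curve tell you whether it applies.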